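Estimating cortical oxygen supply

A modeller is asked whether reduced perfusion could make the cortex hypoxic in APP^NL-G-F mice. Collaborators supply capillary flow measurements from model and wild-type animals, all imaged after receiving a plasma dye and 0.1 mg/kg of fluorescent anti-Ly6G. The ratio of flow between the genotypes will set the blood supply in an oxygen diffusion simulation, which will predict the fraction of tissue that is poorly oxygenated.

Such data arise when experimenters label neutrophils and measure flow in one session. Even this non-depleting dose can raise flow in amyloid mice, probably by weakening neutrophil adhesion, while wild-types have few stalls to clear. The supplied ratio therefore probably reflects partial rescue, and the simulation would underpredict hypoxia. Use flows recorded before injection or in antibody-free animals. Because evidence is limited and laboratories disagree, request a vehicle-controlled check of both genotypes before and after labelling. Failing that, present the prediction as applying after anti-Ly6G and as a likely underestimate.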